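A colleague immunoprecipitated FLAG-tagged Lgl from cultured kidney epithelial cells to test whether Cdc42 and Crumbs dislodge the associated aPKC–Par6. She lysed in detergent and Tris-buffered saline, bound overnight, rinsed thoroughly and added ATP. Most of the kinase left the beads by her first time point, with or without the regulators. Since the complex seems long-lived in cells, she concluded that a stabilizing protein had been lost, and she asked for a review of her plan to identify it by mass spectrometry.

The complex spent a night and several rinses without added nucleotide. A kinase stalled between phosphorylations may hold ADP from its last transfer, and this handling can empty the pocket while the proteins stay together. ATP then enters without waiting for ADP to leave. If that wait is what the regulators shorten, her assay had little chance of detecting them. She should restore ADP before searching for a protein.

1. Exchange fresh beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂.
2. Incubate half with 10 µM ADP and half without. Extend loading until release by ATP alone falls no further. This is the decisive step, and a later nucleotide-free rinse could undo it.
3. Treat portions of each half with buffer, 100 µM ATP, regulators, or ATP plus regulators. Use 1.4 µM constitutively active Cdc42, 100 µM GTPγS and 100 µM Crumbs C-terminal peptide, and test each regulator separately too. Hold the ADP-to-ATP ratio constant in loaded reactions, since the two compete.
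4. Sample from zero to 15 minutes at 16 °C. Longer, warmer incubations can let regulators release kinase without ATP.
5. Divide retained kinase by bead-bound Lgl and normalize to time zero. Fit F(t) = P + (1 − P)exp(−kt), where k is the release rate constant and P is the resistant fraction.
6. Replace ATP with AMP-PNP to see whether nucleotide binding suffices.

Loading should shrink the early drop, and the regulators together with ATP should restore release. She could then report that they promote ATP-dependent disassembly of the ADP-loaded complex. The exchange mechanism is only inferred from protein release, so establishing it requires a direct measurement of ADP dissociation. If loading has no effect, her search for partners becomes reasonable, alongside checks on membranes and phosphatases.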